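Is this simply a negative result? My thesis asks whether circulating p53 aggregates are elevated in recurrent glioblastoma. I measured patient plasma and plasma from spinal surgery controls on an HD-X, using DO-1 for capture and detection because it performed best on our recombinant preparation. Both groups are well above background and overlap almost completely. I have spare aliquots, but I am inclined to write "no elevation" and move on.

Writing "no elevation" would treat all your signal as aggregates, when much of it probably comes from ordinary p53 dimers and tetramers binding DO-1 twice. A real difference could be hidden underneath.

Thaw spares from at least ten people per group, with matching collection procedures. Capture with DO-1 again, and compare your current detector against biotinylated PAb240, which sees p53 only once it unfolds. Judge them by group separation and near-blank controls. PAb240 should discriminate much better, although it is weaker. Your recombinant screen rewarded brightness, which favours the wrong pair here.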